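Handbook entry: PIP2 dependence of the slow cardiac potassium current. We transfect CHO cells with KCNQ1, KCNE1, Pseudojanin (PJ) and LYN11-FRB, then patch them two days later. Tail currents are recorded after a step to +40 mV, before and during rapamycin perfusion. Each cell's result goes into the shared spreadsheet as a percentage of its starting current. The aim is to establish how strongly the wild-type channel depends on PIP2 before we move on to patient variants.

Those percentages alone could make a highly sensitive channel look insensitive. PJ is active before recruitment and, with its anchor, can remove nearly all of this current before rapamycin arrives.

1. Prepare channel-only, phosphatase-dead PJ plus anchor, PJ plus anchor, and PJ-without-anchor groups. These separate the effects of expression, catalysis and anchoring.
2. Choose 10–25 cells per group by fluorescence. Keep those with tiny currents, because they may be the most affected.
3. Record without rapamycin two minutes after break-in, so that dialysis is comparable.
4. Divide current by capacitance to allow for cell size. At each voltage, calculate basal inhibition = 1 − (mean test density / mean dead-control density). This is the essential check, because it reveals loss that normalisation hides.
5. If baselines match, compare rapamycin after/before ratios with time-matched dead controls to allow for rundown. Otherwise, report the deficit, since ratios then describe only the surviving current.

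Experience differs between labs, and some recruit PJ successfully with KCNQ channels, so run this check on your own transfections.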